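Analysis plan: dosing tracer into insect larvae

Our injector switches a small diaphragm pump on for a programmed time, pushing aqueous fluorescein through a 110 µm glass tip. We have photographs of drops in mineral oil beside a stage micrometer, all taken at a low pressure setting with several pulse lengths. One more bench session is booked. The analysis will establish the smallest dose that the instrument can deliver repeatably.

A minimum taken from these photographs could be about twice too large. A weakly driven pump probably crosses the tip's capillary threshold slowly, so only long pulses eject reliably.

We will therefore collect new drops at maximum pressure, without a restrictor, starting at 10 ms and shortening by 1–2 ms until shots fail or scatter jumps. We will convert replicate diameters using V = πd³/6 and report the mean and standard deviation at the shortest stable pulse. Because evidence across devices is thin, fresh drops must confirm that setting.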